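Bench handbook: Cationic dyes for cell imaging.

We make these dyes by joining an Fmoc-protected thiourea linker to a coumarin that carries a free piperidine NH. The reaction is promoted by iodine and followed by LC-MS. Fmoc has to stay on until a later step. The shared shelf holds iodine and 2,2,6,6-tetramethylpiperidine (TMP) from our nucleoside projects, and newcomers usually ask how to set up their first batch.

1. Choose N-ethylmorpholine as the base. Bulky TMP can still compete with a secondary amine for the carbodiimide intermediate, making its adducts the chief byproducts. Merely reducing it keeps that rival present.
2. Combine the dye (1.1 equivalents) and iodine (1.2) in dry dichloromethane, then add N-ethylmorpholine, initially 10–20 equivalents. This tertiary base forms no stable adduct, and plenty of it helps the yield while sparing Fmoc.
3. Add the thiourea (1.0) last and stir at room temperature.
4. Confirm the product mass in a small pilot, because the evidence comes from morpholinos.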